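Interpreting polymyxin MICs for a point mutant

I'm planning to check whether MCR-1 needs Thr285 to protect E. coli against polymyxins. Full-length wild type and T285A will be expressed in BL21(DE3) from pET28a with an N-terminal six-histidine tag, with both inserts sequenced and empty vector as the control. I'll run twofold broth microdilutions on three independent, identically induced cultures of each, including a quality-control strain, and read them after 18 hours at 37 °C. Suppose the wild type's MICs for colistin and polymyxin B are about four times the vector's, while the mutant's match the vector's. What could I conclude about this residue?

The histidine tag sits just before MCR-1's first transmembrane helix, so it could affect insertion. However, the tagged wild type raises both MICs fourfold, showing that active enzyme reaches the membrane. The mutant carries the same tag, far from residue 285 and across the membrane from it. The tag might limit overall protection but is unlikely to create the difference.

The plate also matters, because polystyrene adsorbs polymyxins. This raises apparent MICs and can compress differences at low concentrations, but all three strains face the same losses, and the wild type remains distinguishable. At most, slight residual protection would be hidden.

Finally, T285A could reduce the amount of folded enzyme, which sequencing cannot reveal. That would require a substantial loss of protein from one small substitution. Since Thr285 is the zinc-site residue that accepts phosphoethanolamine before its transfer to lipid A, loss of its hydroxyl is a much likelier explanation.

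The result would support the conclusion that MCR-1 needs Thr285 for measurable protection against both polymyxins under these conditions. It fits a catalytic role, although MICs alone prove neither that mechanism nor zero activity. An anti-His blot of membrane fractions would strengthen the mechanistic interpretation.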